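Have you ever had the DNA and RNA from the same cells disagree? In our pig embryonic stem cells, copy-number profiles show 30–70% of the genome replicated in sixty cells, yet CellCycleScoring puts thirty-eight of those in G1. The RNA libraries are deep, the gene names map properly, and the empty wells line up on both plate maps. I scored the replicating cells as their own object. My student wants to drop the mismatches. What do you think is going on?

Most likely the RNA labels are wrong, so keep the mismatches. CellCycleScoring labels any cell with negative S and G2/M scores as G1, without any positive evidence for it. Scoring replicating cells alone makes S-phase expression the baseline, but scores centered on zero would give only about a quarter G1. Control genes are only coarsely matched for expression, so both scores can be negative in most cells. The default lists come from human tumors and can put most S-phase mouse embryonic stem cells in G1, with S calls mainly in early S and G2/M calls in late S. I suspect a similar species or cell-type mismatch in your mid-S pig cells, which correct gene names would not fix.

To check, combine the sixty with your nonreplicating cells from the same experiment, normalize and score once, joining layers first in Seurat v5. Plot S score against percent replicated. If the thirty-eight sit above the DNA-defined G1 cells, the markers carry useful signal, even if the labels remain wrong.

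If they still overlap, I would check these in order:

1. The markers may separate phases poorly, since pluripotent cells can express replication genes throughout their short G1. Compare PCNA, RRM2 and, if captured, replication-dependent histones between replicating and G1 cells. If the differences are small, build a signature from your DNA calls and test it on held-out cells. To order cells within S, fit each gene's log expression as a smooth function of percent replicated, ideally adding cells to span 10 to 90%.

2. Some DNA profiles may reflect uneven amplification or aneuploidy. True mid-S cells share gains across the same early-replicating, generally GC-rich domains. Correlate each mismatch with the average profile of the other twenty-two, or a pig replication-timing profile. Scattered noise or only whole-chromosome steps would justify excluding or reclassifying a cell, using the same rule for all sixty.

If you have no nonreplicating cells to add, sort a reference plate with about thirty each of G1, S and G2/M by Hoechst, using the same library protocol. Record the index data, because G1 and G2 both give flat copy-number profiles.

Meanwhile, use the DNA to assign S phase, since it measures replication directly. Dropping the mismatches would cost nearly two-thirds of your cells and select for high cell-cycle gene expression.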